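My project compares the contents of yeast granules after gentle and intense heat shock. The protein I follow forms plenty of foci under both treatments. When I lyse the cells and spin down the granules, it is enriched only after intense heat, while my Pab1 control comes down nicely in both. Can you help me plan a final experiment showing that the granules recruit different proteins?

Your protein forms foci under gentle heat without pelleting. It may be detaching during lysis, which Pab1's retention cannot rule out.

Split stressed and unstressed cultures straight after treatment. Keep half native, and crosslink half with 1% formaldehyde for 1 hour on ice, followed by 0.1 M glycine. Wash, lyse, fractionate and reverse the crosslinks before blotting. If only fixation lifts the pellet-to-supernatant ratio above its matching unstressed control, the protein is probably recruited under both treatments but held less firmly under gentle heat. This remedy is lightly tested, so confirm that Pyk1 remains soluble.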